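Anyone studying mice with spinal cord compression would assume that shorter strides mean weaker legs. Yet the group that walks worse can swim faster and stay longer on a rotating rod. Greater pain sensitivity probably makes these animals step guardedly, which the walkway records as weakness.

Psychologists often score exploration as choosing the less valuable of two options. After the rewards are swapped, however, that option is usually the old favourite, so creatures of habit look adventurous. In both fields, a second trait moves the score, and its owners are credited with something else.

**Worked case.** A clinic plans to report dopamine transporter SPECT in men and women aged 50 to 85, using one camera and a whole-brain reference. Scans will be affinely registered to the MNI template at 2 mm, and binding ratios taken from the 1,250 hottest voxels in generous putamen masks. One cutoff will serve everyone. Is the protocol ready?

Not yet. Head size enters this score as pain or habit enters the others. Striatal volume grows only as intracranial volume^0.4, so enlarging a small head to fit the template leaves its striatum oversized. A fixed count captures only the hottest core, inflating the ratio and potentially hiding disease, particularly in women.

Unlike pain, this trait needs no separate test, because the registration already measures it. Take DET, the absolute determinant of the affine from native to template millimetres, and confirm that smaller heads have larger values. Average round(1250 × DET^0.6) voxels per side, about 1,530 at a typical DET of 1.4. Then rederive the cutoff, since normal ratios will fall by about 10%.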